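Magnetic shielding calculations serve to label molecular rings as aromatic or antiaromatic. In some excited hydrocarbons, two affordable methods tend to err in opposite directions, for unsettled reasons, and good internal diagnostics give no warning. Chemists who can't afford a fuller calculation run both and accept the labels they share. A method cannot measure its own bias.

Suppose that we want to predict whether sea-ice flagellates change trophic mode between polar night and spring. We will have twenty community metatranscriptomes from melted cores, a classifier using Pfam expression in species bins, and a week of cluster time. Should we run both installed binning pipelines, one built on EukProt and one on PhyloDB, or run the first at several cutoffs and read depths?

The second plan varies settings while leaving the reference, our counterpart of the chemist's method, untouched. Its calls could be steady throughout and still invent or conceal a winter switch.

Database choice can do this in coastal dinoflagellates, probably because bins lose transcripts that their reference lacks. In ice flagellates it is a suspicion to be tested, so take the first plan. Databases aren't known to err oppositely, however, and both can be wrong together, which makes a biological check necessary.

1. Check each database's coverage, and add transcriptomes for missing local taxa.
2. Search them separately with identical settings. Identity above 90% is a workable but unvalidated start.
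3. Classify only sufficiently complete profiles, and mark any switch found with one database alone as unresolved.
4. Sum each bin's expression by KEGG pathway, and report a shared switch only if photosynthetic and digestive expression fit it.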